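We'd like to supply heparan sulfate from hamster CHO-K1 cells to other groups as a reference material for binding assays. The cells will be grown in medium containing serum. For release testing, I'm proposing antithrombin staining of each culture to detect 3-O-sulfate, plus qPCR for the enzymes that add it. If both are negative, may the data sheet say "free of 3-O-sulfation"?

No. Mass spectrometry finds 3-O-sulfated structures in CHO-K1 cells, although they lack the one that depends on the enzyme HS3ST1. The same structures occur at higher levels in human HCT-116 cells lacking HS3ST1, which pass both of your proposed tests.

Base release on liquid chromatography-tandem mass spectrometry. Carry each batch and a medium-only blank through purification with a recovery standard. Add carbon-13-labeled standards for several 3-O-sulfated structures, digest with heparinases I and II, tag with 2-aminoacridone and quantify each structure. Include wild-type HCT-116 material as a positive control. If the blank shows peaks, locate their source and repeat, with washing or serum-free growth as your first try.

The scientist replied, "Where does that material come from, and would knowing change what we do?"

The expert answered, "Its origin is unresolved. Enzymes that qPCR misses, serum heparan sulfate and assay background are all candidates. Antithrombin probably recognizes only some structures. The answer would affect how you clean up, but your two tests can't certify absence in any of those cases. Drop the word 'free' and list the structures tested with their measured amounts."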